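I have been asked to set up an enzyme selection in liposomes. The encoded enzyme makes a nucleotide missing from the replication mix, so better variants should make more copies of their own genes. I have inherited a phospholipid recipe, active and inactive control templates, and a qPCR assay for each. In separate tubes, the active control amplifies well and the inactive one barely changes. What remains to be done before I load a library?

Those readings arise because each tube holds one genotype, so the inactive tube has no source of product. A library puts producers beside nonproducers. A nucleotide can apparently pass between them despite its charge, letting useless genes replicate. Loading one template per liposome would not stop this, so the membrane is my first concern.

1. I will start with 30 mol% cholesterol to tighten lipid packing. For 10 mg of lipid, I need 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. My reference will be the same phospholipids at 50/36/12/2 mol%.

2. I will encapsulate the two controls separately, then incubate each alone and in a 1:1 mixture, with DNase outside. I must combine them only after the last thaw. If the templates could share a liposome, I could not distinguish that from feeding between liposomes.

3. I will calculate each template's amplification as A = E^(Ct_start − Ct_end), where E is its qPCR factor per cycle. Enrichment is A_active/A_inactive in the mixture. If inactive DNA grows more beside producers than alone, I have cross-feeding.

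4. I will replicate this for both membranes and take the one with the best enrichment that still yields enough active DNA. If feeding stays high, I will try diluting or sequestering escaped product and measure again.

5. I will then confirm enrichment using premixed DNA. A drop would suggest co-encapsulation, and I would load less template.

6. I will budget several rounds, since each multiplies the active-to-inactive ratio by roughly the enrichment.

I can hope for cholesterol to about double enrichment, with some feeding left over. Support for this is limited to one enzyme and one cholesterol level, and leakage is inferred from replication. My own mixing test will settle the choice.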